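A hasty reader would call a yeast unresponsive to a neighbour's toxin if it showed no cleared zone, no death stain and no fall in colony count. Yet all three measure killing or inhibition. The cells can respond by elongating, and all three tests miss that together.

Similarly, protein export is timed by freeing a tethered fluorescent cargo with biotin. After long starvation, this reporter can lag while other assays look normal, possibly because release is slow. More cargoes on that tether would not settle it. In both cases, extra tests add little because they have one blind spot.

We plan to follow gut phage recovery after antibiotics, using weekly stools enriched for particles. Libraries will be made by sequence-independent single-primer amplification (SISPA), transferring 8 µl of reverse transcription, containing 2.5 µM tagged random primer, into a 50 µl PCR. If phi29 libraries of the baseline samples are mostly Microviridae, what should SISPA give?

The enzymes differ, like the cargoes, but random priming is their common tether. Phi29 favours small single-stranded circles, including Microviridae. Reverse transcriptase also copies DNA, probably favouring strands that are already open, and leftover primer may supply the second tag. Returning double-stranded phages could then be undercounted twice, like the elongating yeast, though here they would be diluted and still detectable.

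Expect a similar Microviridae share, possibly higher. Direct SISPA can recover these viruses abundantly with no separate second-strand step, so dropping phi29 neither reliably reduces them nor shows that their dominance is real. Results elsewhere are mixed, so check as follows.

1. Calculate primer carryover. Here it is up to 2.5 × 8/50 = 0.4 µM, a working concentration.
2. Reserve unamplified extract from every sample.
3. Compare the two workflows within each donor, treating agreement as inconclusive.
4. Measure representative single- and double-stranded phages in the reserved extract by qPCR before describing their abundance.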